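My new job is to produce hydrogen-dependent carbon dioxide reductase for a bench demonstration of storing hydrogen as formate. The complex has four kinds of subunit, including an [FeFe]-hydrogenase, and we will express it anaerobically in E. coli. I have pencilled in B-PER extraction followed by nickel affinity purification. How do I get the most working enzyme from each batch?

I shouldn't commit to B-PER untested. Another multisubunit hydrogenase, Caldanaerobacter HydABCD, emerges from it purifiable but scarcely active, possibly through detergent damage. Sonicating that enzyme with DTT and FMN gives more than forty times the dye activity. Whether my reductase behaves likewise is something one divided pellet can tell me.

Half will get B-PER. I'll suspend the rest in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I, then sonicate for 40 minutes at 20% amplitude, cycling 5 seconds on and 5 off. Both halves need nitrogen-saturated solutions and argon flushing. My readout will be hydrogen-driven benzyl viologen reduction per milligram of cleared extract protein, against a nitrogen control.

Accounts of other hydrogenases decaying sooner without fresh dithionite make that worth trying too, provided my resin can take it.

A clear deficit with B-PER means the demonstration batch gets sonicated, buffer and all. Failing that, I'll stay with B-PER and verify activity after elution.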